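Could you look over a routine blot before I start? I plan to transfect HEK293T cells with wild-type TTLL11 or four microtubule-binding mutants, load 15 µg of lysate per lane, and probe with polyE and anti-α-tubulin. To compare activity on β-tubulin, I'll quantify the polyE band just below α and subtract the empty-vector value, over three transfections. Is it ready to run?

The step I'd question is the one where a signal gets its identity purely from its location. A separation measures one property, so distinct molecules that match in it pass for a single species. Enzymologists meet this when building chains from alternating sugars and charged units. The additions shift a short chain in opposite directions on an ion-exchange column, so product emerges with starting material and is mistaken for it.

Their error hides activity, whereas yours would exaggerate it. PolyE sees glutamate chains on any protein, and in HEK293T cells TTLL11 modifies an unidentified one lying between α- and β-tubulin. Binding mutants still modify it, so your rule could select that band and make them look competent on tubulin. Subtracting empty vector won't help, because the transfected enzyme creates the signal.

Add a β-tubulin antibody before you run this, preferably in a second channel on the same membrane, and use a gel that separates the two tubulins. Draw three boxes, for α, the middle band and β. If they overlap, load less or run longer. Divide only the β polyE signal by total tubulin, subtract the empty-vector ratio, and compare with wild type treated likewise, at similar enzyme expression.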